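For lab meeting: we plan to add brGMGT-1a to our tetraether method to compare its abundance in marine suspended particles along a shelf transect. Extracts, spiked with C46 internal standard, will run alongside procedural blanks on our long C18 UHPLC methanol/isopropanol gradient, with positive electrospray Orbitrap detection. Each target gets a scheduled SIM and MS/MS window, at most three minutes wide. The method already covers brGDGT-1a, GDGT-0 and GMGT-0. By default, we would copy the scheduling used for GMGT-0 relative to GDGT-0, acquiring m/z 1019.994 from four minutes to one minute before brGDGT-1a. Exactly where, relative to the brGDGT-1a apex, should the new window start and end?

I'm being asked to transfer an offset from an isoprenoid pair to a branched pair. For GMGT-0, that offset reflects how a bridge between two heavily methylated C40 chains changes their shape and contact with C18. Copying it requires the bridge to do much the same to shorter, sparsely methylated chains, in a comparable part of the gradient. I can't assume either. The bridge's position and conformational effect may differ, and the branched compounds elute at a different solvent composition. Earlier elution is plausible if the molecule becomes more compact, but losing two hydrogens fixes neither the size nor the direction of the shift. I also recall several brGMGT-1a isomers being resolved in normal phase, and I don't know whether they would fit within three minutes here.

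Would I notice a misplaced window? The C46 standard and blanks cover general signal loss and contamination, but both would look normal if the target eluted outside acquisition. An empty trace would be believable in marine particles, where abundance may be low, and SIM would leave nothing to recover afterwards.

Nor would a peak settle it. The mass is right for protonated C66H130O6, but that is also brGDGT-1b, so Orbitrap resolution cannot distinguish them. MS/MS should: the ordinary tetraether can lose one alkyl chain to give mid-mass fragments, whereas the bridge holds the chains together and favors water and glycerol-related losses. That solves identification only if I acquire at the right time.

I therefore can't justify exact limits relative to brGDGT-1a, and using minus four to minus one risks false absences across the transect. Before scheduling, I would run one concentrated pooled extract, or a known brGMGT-bearing extract if the pool is too weak, with SIM and MS/MS at m/z 1019.994 throughout the gradient. The window should then start 1.5 minutes before and end 1.5 minutes after the confirmed brGMGT-1a apex, expressed as an offset from brGDGT-1a in that same injection.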